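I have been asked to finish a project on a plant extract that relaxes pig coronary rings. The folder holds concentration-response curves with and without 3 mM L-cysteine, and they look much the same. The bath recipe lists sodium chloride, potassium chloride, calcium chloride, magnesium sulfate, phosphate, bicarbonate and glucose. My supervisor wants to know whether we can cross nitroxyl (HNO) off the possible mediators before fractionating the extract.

I cannot cross it off yet. That recipe has no chelator, and without one cysteine can miss even a known HNO donor, despite a millimolar dose given minutes earlier. Trace copper may oxidize HNO to nitric oxide (NO), which relaxes vessels regardless of cysteine, although that explanation is unproven. I will record the existing result as inconclusive and state the buffer composition.

My main change is to keep EDTA in the buffer throughout, starting at 26 µM. The evidence that this restores inhibition comes from one donor in rat mesenteric arteries, so I must check that it suffices in pig coronaries. I will run the HNO donor Angeli's salt beside the extract, each with and without 3 mM cysteine added five minutes beforehand. Any further group of animals gets its own positive control, since cysteine can work in diseased vessels while failing in healthy ones.

To look for NO, I will give separate rings 100 µM hydroxocobalamin 15 minutes beforehand, expecting roughly a four- to eightfold shift for the NO donor DEA/NO. If the extract resists hydroxocobalamin, that will not validate the cysteine test. ODQ cannot separate the two species, because it reduces responses to both.

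I need full curves, since either a rightward shift or a lower maximum counts as inhibition. I will calculate ΔpEC50 as control minus scavenger, convert it to a fold shift as 10^ΔpEC50, and give confidence intervals for ΔpEC50 and the change in maximum.

If cysteine inhibits only Angeli's salt, I have evidence against extracellular HNO. If it inhibits neither, my assay has failed. If it inhibits both, HNO is supported but not proven, because cysteine can also inhibit other relaxants, including sulfide donors.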